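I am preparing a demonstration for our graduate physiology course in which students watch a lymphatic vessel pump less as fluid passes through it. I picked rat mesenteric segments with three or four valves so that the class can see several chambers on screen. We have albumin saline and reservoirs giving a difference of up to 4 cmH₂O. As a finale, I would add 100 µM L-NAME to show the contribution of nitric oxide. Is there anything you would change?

Your class would probably see nothing happen, since vessels of that length seldom respond to 4 cmH₂O even when undamaged. Too little shear is the likely reason. For the display, include 1 mM L-arginine in the luminal albumin saline, and tell the students that it enhances the response. Most long segments then show clear inhibition.

Mount a second vessel for the finale, with two valves and no arginine. It should respond unaided, whereas the supplemented one may keep responding despite L-NAME, wrongly suggesting nitric oxide independence. Rehearse both, because success is not assured.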